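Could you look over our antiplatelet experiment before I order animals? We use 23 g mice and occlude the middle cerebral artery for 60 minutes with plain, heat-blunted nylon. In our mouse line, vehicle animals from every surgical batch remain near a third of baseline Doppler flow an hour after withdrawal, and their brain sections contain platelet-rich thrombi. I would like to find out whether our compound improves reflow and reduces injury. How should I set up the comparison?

Keep your present filaments and run a straightforward comparison with vehicle. My usual concern with plain nylon is that it acts mostly as a plug, so pulling it out can restore most flow and leave a drug little to improve. Coating it with collagen is meant for that circumstance. Your controls, however, stay poorly perfused across batches and contain thrombi. You already have a reproducible thrombotic deficit, so coating is unnecessary.

Size the groups from the variance of your vehicle records and the smallest gain you would care about. Randomize treatment within each surgical batch, and keep the surgeon and assessors blinded. Calculate flow as 100 × signal / preocclusion baseline, confirm that insertion takes it below 20%, and continue recording for an hour after withdrawal.

Remove animals with failed occlusions or perforated vessels, but retain those whose only problem is poor reflow, since that is your endpoint. Report the difference between groups with its confidence interval. At 48 hours, see whether swelling-corrected infarct volumes and neurological scores support the flow result.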